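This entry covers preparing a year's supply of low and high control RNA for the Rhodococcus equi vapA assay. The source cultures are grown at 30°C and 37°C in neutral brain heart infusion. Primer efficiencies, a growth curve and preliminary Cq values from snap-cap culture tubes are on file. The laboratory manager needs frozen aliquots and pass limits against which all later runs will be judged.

Limits drawn straight from the filed values could enshrine an induced culture as the low control. Some plastic tubes raise vapA mRNA roughly 70-fold at 30°C, which would understate every later fold change.

1. Grow fresh starters and three independent cultures per temperature in glass. Write "glass" on the worksheet, because "sterile tube" invites plastic.
2. Start at an OD600 of 0.1, using 3 ml per loosely capped 16 mm tube at 200 rpm, so that conditions match.
3. Harvest at the same phase, confirm that pH has not fallen and stabilize RNA promptly, because physiology and handling also affect transcripts.
4. Before aliquoting, confirm a normalized contrast on the order of a hundredfold. A small contrast calls for a vessel check first.
5. Derive pass limits from these replicates, because the evidence is too thin for universal cutoffs.
6. Before substituting plastic, compare several tubes per lot with glass at 30°C under identical fill and shaking. Approve and record only lots agreeing within replicate variation, because one catalogue number can hide very different lots.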